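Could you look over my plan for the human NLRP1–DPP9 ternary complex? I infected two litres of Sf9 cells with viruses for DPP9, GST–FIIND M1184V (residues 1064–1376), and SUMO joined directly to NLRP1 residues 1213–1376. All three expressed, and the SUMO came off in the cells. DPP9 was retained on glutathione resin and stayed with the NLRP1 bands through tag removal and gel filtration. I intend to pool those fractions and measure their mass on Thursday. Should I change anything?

A hasty verdict would dismiss your sample as a binary complex and send you back to cloning for nothing. That worry applies when FIIND is the only source of UPA. Its cleaved halves stay together, leaving too little free UPA to enter DPP9's active site, and the weakly bound pair survives purification only to separate during SEC–MALS. Your 1213–1376 construct, however, is UPA, and losing SUMO has exposed its native N-terminus. The free subunit is already supplied, so go ahead.

1. Pool the complex fractions, leaving out the void and any oligomers.
2. Inject at 0.5–1 mg/ml for SEC–MALS.
3. If you see the expected double peak, fit each part separately.
4. Read a leading mass of about 250–265 kDa as consistent with one DPP9 dimer, one FIIND and one UPA. Material at 190–200 kDa is DPP9 alone.

Experience with this assembly varies between labs, so confirm the assignment with the usual control lacking the third virus. Report the stoichiometry as an inference at this concentration, since the peaks are likely to overlap.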